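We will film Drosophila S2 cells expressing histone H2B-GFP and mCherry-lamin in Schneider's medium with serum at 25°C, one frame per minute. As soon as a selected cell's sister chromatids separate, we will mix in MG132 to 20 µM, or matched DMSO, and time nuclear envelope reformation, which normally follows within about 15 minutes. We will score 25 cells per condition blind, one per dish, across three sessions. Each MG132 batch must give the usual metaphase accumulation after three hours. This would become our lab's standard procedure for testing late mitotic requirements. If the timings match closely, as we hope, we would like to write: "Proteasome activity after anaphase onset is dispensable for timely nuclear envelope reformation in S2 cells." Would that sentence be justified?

The proposed sentence requires that the timing assay could detect a delay and that the proteasome was actually inhibited during the interval being timed.

The measurement seems adequate. One-minute frames and 25 cells per condition should resolve a delay of a few minutes in a 15-minute process, provided the confidence interval is correspondingly narrow. Matched DMSO controls for solvent and mixing, while blind scoring and separate dishes across three sessions address bias and independence. Dosing after chromatid separation also avoids metaphase arrest.

The evidence for inhibition is weaker. Metaphase accumulation after three hours shows that the batch is active, but it would look much the same whether inhibition took one minute or thirty. Here, separation must first be noticed, and the drug must then mix, enter the cell and inhibit most proteasome activity. MG132 is cell-permeable and may act quickly, but nothing stated establishes its speed in these cells in serum-containing medium.

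That gap matters because the relevant degradation could occur early. Destruction of remaining mitotic cyclins, for example, can continue into anaphase and help permit envelope reassembly. A lag of just five minutes would consume a third of the interval and might let the necessary proteolysis finish. Matching timings would then be expected whether or not the proteasome was required, and a standard procedure would carry that ambiguity into every later negative result.

The sentence would therefore not be justified as the plan stands. Matching timings would show only that adding 20 µM MG132 at anaphase onset did not detectably delay reformation. Before adopting the procedure, I would ask for one calibration under identical dosing conditions, measuring how quickly MG132 halts the decline of a fluorescent proteasome substrate, such as cyclin B, in mitotic cells. If degradation stops within a minute or two, the authors can claim dispensability from that point onward. If it takes much longer, this protocol cannot test the claim.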